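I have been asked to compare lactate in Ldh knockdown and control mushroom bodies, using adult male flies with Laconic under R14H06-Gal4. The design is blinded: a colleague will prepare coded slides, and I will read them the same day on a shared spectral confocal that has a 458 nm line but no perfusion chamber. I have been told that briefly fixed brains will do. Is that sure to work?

For these flies, I can rely on it. Laconic still separates genotypes after brief cold fixation, and Ldh knockdown raises YFP/CFP in the γ lobes, which means less lactate. How much signal is lost relative to live imaging is unsettled, so I cannot promise a particular effect size. Coding the slides changes nothing, and the spectral detector only has to supply the right bands. Waiting for a perfusion rig would delay a comparison that does not need one.

My colleague should dissect knockdowns and background-matched controls in PBS, fix them in ice-cold 4% paraformaldehyde for 30 to 45 minutes, and mount them, treating every coded group alike. I will excite at 458 nm and collect 480–500, 525–545 and 595–615 nm simultaneously. After unmixing background and autofluorescence, I will average YFP/CFP in one 1 μm slice through each lobe's widest part. The Ldh-poor α lobes and a Pyronic set will guard against a uniform optical artifact.

I will book the confocal and report the decoded result as a relative difference in fixed tissue.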